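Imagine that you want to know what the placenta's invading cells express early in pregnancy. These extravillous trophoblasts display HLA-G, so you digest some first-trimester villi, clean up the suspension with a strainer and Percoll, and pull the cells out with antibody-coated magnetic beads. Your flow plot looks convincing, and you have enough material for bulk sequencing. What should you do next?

You should look at what you caught. Add Hoechst to a drop and put it on the microscope. Among the small cells with one nucleus, you may see much bigger objects with perhaps ten nuclei sharing a cytoplasm. Those are torn pieces of syncytiotrophoblast. They stain dimly for HLA-G and can survive every purification step you just performed. Your cytometer may have ignored them or called them positive.

Why care about a few? Each may hold many cells' worth of RNA, rich in hormone transcripts. Lyse everything, and you will credit those transcripts to the invading cells.

Repeating the selection may catch the same pieces, so use size. Spread the cold suspension thinly, lift out the big bodies with a micropipette, and recount several hundred objects before you wash and lyse. Keep what you removed, because your cleaned cells should express far less CGB than it does.

This rests on limited evidence, and the burden probably depends on your digestion. That is why you look every time.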